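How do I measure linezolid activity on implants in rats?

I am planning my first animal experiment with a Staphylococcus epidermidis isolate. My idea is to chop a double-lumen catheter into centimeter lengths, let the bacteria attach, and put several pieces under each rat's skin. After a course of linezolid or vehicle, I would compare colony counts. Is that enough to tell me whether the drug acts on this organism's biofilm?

Best answer: It would not be enough if the result were negative, since unopened tubing may hide a drug's activity. With S. aureus in mice, vancomycin can lower counts on lengthwise-split pieces yet fail on intact ones. Nobody has established that the cut explains this, so let a pilot choose the form for your rats.

Slit half your pieces lengthwise before adding bacteria, making sure that both lumens are open. Inoculate all the pieces alike and plate spares to confirm even attachment. Every rat gets both forms in separate pockets, and the slit pieces go in with their lumens facing down onto the tissue.

Wait for untreated counts to level off, then dose separate groups with vehicle, linezolid or an antibiotic you expect to work. Use several rats per group and run the pilot twice. For each form, take each rat's mean log10 CFU and subtract the treated group average from the vehicle average.

Similar linezolid responses mean you can stay with intact tubing. No response on either means checking dose, susceptibility and biofilm tolerance. A clearly better response on slit pieces means using those and describing the result as activity against tissue-exposed biofilm.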